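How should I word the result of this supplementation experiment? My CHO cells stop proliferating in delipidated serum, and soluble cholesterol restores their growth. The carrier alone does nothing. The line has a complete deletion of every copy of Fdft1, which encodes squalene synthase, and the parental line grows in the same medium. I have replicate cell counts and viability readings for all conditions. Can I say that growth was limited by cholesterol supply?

Yes, that is the reasonable reading. Cholesterol rescue becomes ambiguous when synthesis has been repressed with 25-hydroxycholesterol. There, the supplement can bring SREBP-2 target genes back on, so an apparent bypass may really be removal of the inhibition, and you have to measure those transcripts in the rescued cells.

Your block is a deleted gene. No change in SREBP-2 activity can bring squalene synthase back, so the route to sterols stays closed when you add cholesterol. You do not need an expression panel to establish that.

Analyse the counts as usual. Calculate population doublings as log2(final viable count / starting viable count), then compare cholesterol with carrier within each independent experiment. Report the mean difference and its confidence interval, and show the parental line alongside.

You can write that the knockout cells require external cholesterol to proliferate in delipidated serum. Keep the claim to that defect, since the cells can still make the isoprenoids upstream of squalene synthase and your experiment does not test their importance.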